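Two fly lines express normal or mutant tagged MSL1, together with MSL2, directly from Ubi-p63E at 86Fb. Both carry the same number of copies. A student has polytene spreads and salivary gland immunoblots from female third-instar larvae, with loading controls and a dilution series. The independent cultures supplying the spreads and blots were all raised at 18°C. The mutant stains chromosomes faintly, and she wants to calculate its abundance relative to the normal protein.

Within the linear range, a background-subtracted band has intensity S = a × m × P, where a is detection efficiency, m is the material loaded and P is protein abundance. The loading control gives L = b × m × C. If its abundance C is constant, S/L is proportional to P on a given blot.

Abundance can depend on both genotype and rearing temperature, so write it as P(g, T). Temperature matters when spreads from 18°C are interpreted using assays from 25°C, because Ubi-driven MSL1 and MSL2 can accumulate to higher levels in the cooler animals. Here every culture grew at 18°C. T is fixed, copy numbers match, and the blot samples the same kind of material as the spreads.

The ordinary ratio therefore applies:

Q = (S/L for mutant) / (S/L for normal) = P(mutant, 18°C) / P(normal, 18°C).

Calculate log Q for each independent pair of cultures, find the mean and its confidence interval, and transform back. An interval below one supports reduced mutant abundance, which could contribute to the faint staining. No second rearing temperature is needed.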